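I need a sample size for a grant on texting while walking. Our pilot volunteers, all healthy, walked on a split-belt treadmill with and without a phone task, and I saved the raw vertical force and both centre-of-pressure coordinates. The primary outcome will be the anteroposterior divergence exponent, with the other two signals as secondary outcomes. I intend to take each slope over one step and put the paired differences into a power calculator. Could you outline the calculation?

Settle the slopes first, because both your effect and its variance depend on them. One step roughly covers the rise for vertical force, which lasts 0.5–0.75 stride. Mediolateral divergence continues for around 1.5–2 strides, and anteroposterior divergence outlasts both despite that waveform's step-by-step repetition. You would be powering the grant on just the opening fragment of your primary curve.

Recompute mean log separation, y, far enough ahead to see each plateau. Form the fraction f(t) = [y(t) − y(0)]/[max(y) − y(0)] and note when it first reaches 0.1 and 0.9. Regress the original y on time in strides across that span. View every fit, since the rule fails if most of the height comes from a long, gentle tail.

Next, obtain the standard deviation s of the paired differences and choose the smallest worthwhile difference Δ. For 80% power at a two-sided 5% level, n is approximately 7.85(s/Δ)². Refine this with your calculator's paired t option.

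Do not assume that these fits are less noisy, as that has not been established. Repeat with 15–85% limits and another curve length, and budget for the largest plausible n.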